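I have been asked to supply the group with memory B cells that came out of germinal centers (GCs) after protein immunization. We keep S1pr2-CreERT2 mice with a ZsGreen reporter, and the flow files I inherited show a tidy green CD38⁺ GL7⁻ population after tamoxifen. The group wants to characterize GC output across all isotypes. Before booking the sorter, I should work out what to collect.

What does green actually tell me? This driver also marks activated B cells that become memory without entering a GC, so perhaps half my tube would be the wrong cells. They keep arising throughout the response, which rules out simply delaying tamoxifen. Taking only switched cells would cost over half of my target, and antigen bait could favor the contaminants.

I need division history, since GC cells proliferate heavily. That means crossing in Vav-tTA and Col1a1-tetO-H2B-mCherry, so that each division under doxycycline halves the red signal. I will inject 2 mg intraperitoneally on day 6, then provide 1 g/L in water with 5% sucrose for six days. Tamoxifen goes in on day 9, with harvest on day 12.

From live B220⁺ CD38⁺ GL7⁻ green cells, I will keep the mCherry-low fraction, using each animal's follicular cells as bright and GC cells as dim references. I can only call it predominantly GC-derived. Other labs report mixed results, so I must confirm that it carries more mutations, CD80 and PD-L2 than the bright fraction.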